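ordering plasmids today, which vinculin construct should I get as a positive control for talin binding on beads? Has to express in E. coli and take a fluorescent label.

Get the vinculin D1 domain, residues 1 to 258, often called Vd1. It contains the talin-binding site and lacks the autoinhibitory tail, so it needs no activation, and it expresses well in E. coli. Human and chicken versions both work, and Addgene is worth checking before you pay for synthesis.

I would order it in a pET vector with a cleavable N-terminal His tag and a C-terminal SNAP tag. That gives you one dye per molecule and avoids modifying the native cysteines. An EGFP fusion is simpler if you only need green. Express in BL21(DE3) with about 0.2 mM IPTG overnight at 18 °C, then purify by nickel affinity and gel filtration. Remove the His tag if your beads are Ni-NTA, or it will bind without talin.

The main catch is that most of talin's vinculin-binding sites are buried in folded rod bundles, so even D1 can bind weakly to full-length, autoinhibited talin. Order an isolated talin vinculin-binding helix as well, such as VBS1 or VBS3 fused to GST or a biotinylation tag. Beads carrying that should give a strong signal and tell you whether the D1 is active.

Start with 0.5 to 1 µM labelled D1 in 20 mM HEPES pH 7.5, 100 to 150 mM NaCl, 1 mM DTT and 1 mg/mL BSA, for 30 minutes at room temperature. Include beads without talin to measure background. The A50I mutant of D1, which has much weaker talin binding, is a useful specificity control to add to the same order.

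If the control needs to be full length, for example to bind actin too, choose a mutant with weakened autoinhibition such as T12 or N773A/E775A. Both depend more on the state of the talin than D1 does. Wild-type full-length vinculin stays largely closed, so it makes a poor positive control.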